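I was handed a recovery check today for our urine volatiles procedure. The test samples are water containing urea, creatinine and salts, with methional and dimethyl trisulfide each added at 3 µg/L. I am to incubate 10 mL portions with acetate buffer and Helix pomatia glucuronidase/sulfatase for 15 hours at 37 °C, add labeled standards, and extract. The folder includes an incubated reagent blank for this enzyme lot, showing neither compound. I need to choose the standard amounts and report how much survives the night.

My first question is whether the incubation could give me much more analyte than I start with. In real urine it can. Both compounds may climb by an order of magnitude or more with this enzyme, even though their functional groups give no hint of it, and I would scale up the standards accordingly.

That rise needs source material, though, and my samples contain no actual urine. Urea, creatinine and salts will not yield either odorant under these conditions, and the blank shows that the enzyme brings none along. The amount added is therefore the right amount to plan around.

Each portion starts with 3 ng/mL × 10 mL = 30 ng of each compound, so I will add 30 ng of each label after incubation. Our normal curve, from 1:5 to 5:1, then covers 6 to 150 ng, which leaves room for substantial losses. I will extract as usual and report survival as 100 × measured mass / 30 ng.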